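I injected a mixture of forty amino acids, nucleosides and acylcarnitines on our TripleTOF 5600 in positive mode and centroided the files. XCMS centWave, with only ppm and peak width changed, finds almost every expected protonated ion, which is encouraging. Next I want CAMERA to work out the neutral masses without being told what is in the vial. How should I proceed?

Pick the peaks again with `prefilter = c(0, 0)`. The default requires three scans reaching 100, which on these data can remove most adducts and fragments while sparing protonated ions. CAMERA cannot infer a mass from a lone ion, and lowering `snthresh` will not restore discarded traces. List your standards' companion ions from raw spectra, including early eluters, and tighten settings only while those survive. Group with `groupFWHM`, relaxing or skipping `groupCorr` if it splits true pairs. Compare correct masses with the prefilter on and off, because the benefit depends on your intensity scale.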